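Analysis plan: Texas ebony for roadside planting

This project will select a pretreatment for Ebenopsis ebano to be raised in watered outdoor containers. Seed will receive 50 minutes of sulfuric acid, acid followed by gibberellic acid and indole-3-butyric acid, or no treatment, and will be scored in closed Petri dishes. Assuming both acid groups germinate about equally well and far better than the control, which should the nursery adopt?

These counts arise as acid wears through the hard seed coat, letting seeds take up water and germinate. Dish counts can misrank treatments for outdoor sowing in stony-seeded Cordia boissieri, but our species is the legume Ebenopsis ebano, for which acid alone is sufficient in dishes and soil alike.

We will therefore analyze the dishes as usual, reporting the proportion germinated and its confidence interval for each group, and choosing the simplest of the best performers. Given the assumed outcome, the nursery will use 50 minutes of acid and omit both hormones.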